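A medium's major ingredients are reagents too, since abundance magnifies their minor effects.

A detergent included to keep a protein soluble can accompany a sharply lower melting temperature, probably because it binds greasy surfaces exposed by unfolding. An ageing test at body temperature may then start with partly unfolded material.

Likewise, in mass spectrometry of intact proteins, dissolved salts mask the attraction between oppositely charged stretches of a disordered chain. The chain opens out, and its measured size reflects the buffer. In both cases, repetition would preserve the bias.

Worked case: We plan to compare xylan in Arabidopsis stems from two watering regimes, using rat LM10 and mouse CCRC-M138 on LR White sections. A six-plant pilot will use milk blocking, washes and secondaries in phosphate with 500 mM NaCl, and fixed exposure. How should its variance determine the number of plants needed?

The calculation assumes that an ever-present, concentrated additive leaves the measurement alone. Salt occupies the detergent's position here, acting on antibody binding. Limited experience indicates that it can make LM and JIM labeling weak and irregular, probably by loosening binding. The pilot could therefore inflate the plant count while understating the epitope.

Settle the buffer before estimating variance. Use 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for LM10 washes and secondary dilution, and 500 mM for separate CCRC slides. If LM10 alone is faint, compare salt levels on adjacent sections before suspecting the secondary or the plants.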